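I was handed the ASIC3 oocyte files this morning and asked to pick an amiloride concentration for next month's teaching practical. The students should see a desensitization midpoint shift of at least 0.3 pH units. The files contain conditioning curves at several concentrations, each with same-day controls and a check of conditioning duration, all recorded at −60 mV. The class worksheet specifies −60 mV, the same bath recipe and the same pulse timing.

Is there any reason these curves would fail to predict what the class sees? Amiloride is charged and blocks the pore, and its midpoint shift mostly disappears at positive potentials even while it continues to slow the current's decay. If the students were going to depolarize the oocytes, I would need curves at their potential. If I were assigning binding sites, I would need to examine each effect across voltage.

But the worksheet says −60 mV, and so do the files. The drug will experience the same field, and the shared bath recipe takes care of calcium. I can use these recordings directly.

I will normalize the test responses and fit each curve to 1/[1 + 10^(n(pH50 − pH))], letting n vary because amiloride makes the curve shallower. Next I will subtract each drug midpoint from its same-day control and plot the difference against concentration. I will choose the lowest concentration that clears 0.3 units by a comfortable margin, given the scatter between oocytes, and put that on the preparation sheet.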